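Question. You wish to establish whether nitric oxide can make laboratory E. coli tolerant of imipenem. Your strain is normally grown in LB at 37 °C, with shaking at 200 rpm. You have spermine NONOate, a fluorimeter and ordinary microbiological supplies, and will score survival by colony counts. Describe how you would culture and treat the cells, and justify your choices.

Model answer. The claim is general, but the habitual conditions are undemanding, and an impairment often has no consequence until a system is stretched. Steroid-weakened zebrafish muscle can look intact until warming makes the larvae swim, probably because rest puts little strain on it.

Here the impairment is inhibited respiration. In LB, cells apparently compensate well enough to keep the proton motive force that imipenem killing needs, so I could wrongly dismiss nitric oxide.

Protection is much stronger in minimal glucose. I would therefore give 750 µM donor to exponential cultures in both LB and minimal salts with 0.4% glucose, with untreated, donor-only, drug-only and combined arms. About 50 µM CCCP, an uncoupler, would be my positive control. I would compare depolarization using DiSC3(5) at 15 minutes, and state a result for each medium.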